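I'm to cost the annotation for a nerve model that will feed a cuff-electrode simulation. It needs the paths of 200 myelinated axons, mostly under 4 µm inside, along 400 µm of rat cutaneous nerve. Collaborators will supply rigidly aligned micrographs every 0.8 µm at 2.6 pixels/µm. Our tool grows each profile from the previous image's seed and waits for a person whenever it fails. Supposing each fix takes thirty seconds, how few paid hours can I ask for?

The hours hinge on spacing. With all 500 images and about one fix per axon every twenty, I get 200 × 500/20 = 5,000 fixes, or roughly 42 hours. Halving the stack sounds like 21 hours, but it actually adds about a third to the fixes, making it nearer 56. My bet is that those little profiles slide or warp out from under the seed over longer jumps. I'll specify every section and request about 42 hours for fixes, with a separate allowance for catching silent swaps.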